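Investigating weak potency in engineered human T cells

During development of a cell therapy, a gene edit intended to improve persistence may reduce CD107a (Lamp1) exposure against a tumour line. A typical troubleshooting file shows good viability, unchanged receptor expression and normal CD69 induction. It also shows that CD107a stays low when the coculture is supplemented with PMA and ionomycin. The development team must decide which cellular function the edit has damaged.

The customary reading blames granule exocytosis, but this overlooks the integrin-dependent contact that strong secretion still requires after drugs bypass the receptor. Neither normal CD69 nor a polarised centrosome establishes that contact works.

Calculate CD107a with drugs and tumour cells minus CD107a with drugs alone, and measure the fraction of T cells forming conjugates. Selective loss of that difference, with fewer conjugates, calls for integrin binding and pulling assays. Evidence is mixed and largely murine, so first establish how much secretion in unedited human cells depends on targets and LFA-1.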